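When two markers of DNA damage disappear from drug-treated cells, it is easy to pronounce the DNA mended. In some repair mutants it is still broken. Both markers report through one alarm system, which may itself be impaired. Readouts with a common dependency can fall silent together, and their agreement then exaggerates the evidence.

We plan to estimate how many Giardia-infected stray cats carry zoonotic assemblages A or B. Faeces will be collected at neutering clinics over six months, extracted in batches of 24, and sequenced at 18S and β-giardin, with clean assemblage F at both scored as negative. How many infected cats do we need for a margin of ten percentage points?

The calculation assumes that two similar tests make a secure negative, but a bias affecting both survives any sample size. Like the two damage markers, these PCRs can be silent about something still present. Both often miss B, probably because they favour other assemblages in mixtures. More cats would narrow the interval around an underestimate.

About a hundred classified cats would give that margin at 95% confidence, but concordant F at these loci does not classify a cat. Budget for glutamate dehydrogenase on every positive sample, and check the panel with known mixtures. Because that locus often fails, pilot its success rate before fixing recruitment. Count any reliable A or B as positive, and score negatives only where assays able to reveal both have worked. Positives are easier to classify than negatives, so divide them by all infected cats, not just those classified, and report that frequency as a minimum, alongside the number undetermined.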